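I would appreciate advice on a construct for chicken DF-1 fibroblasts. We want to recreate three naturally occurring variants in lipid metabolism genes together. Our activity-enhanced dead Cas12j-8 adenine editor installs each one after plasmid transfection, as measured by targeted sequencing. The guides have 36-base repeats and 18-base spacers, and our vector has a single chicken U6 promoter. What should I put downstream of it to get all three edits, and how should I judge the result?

Start with your three existing repeat-spacer units joined directly and followed by a terminator, without tRNAs or ribozymes. Including about seven bases to start and stop transcription, you need 3 × (36 + 18) + 7 = 169 bases plus cloning ends.

Biochemistry would steer you toward something longer, since disabling RuvC also stops Cas12j from processing arrays in vitro. Nevertheless, this editor can use an unadorned array about as effectively as separate guides in human HEK293T cells, seemingly with no need for a 3′ HDV ribozyme. Two precautionary tRNAs would lengthen your insert by roughly 80%.

Whether this carries over to chicken cells is uncertain, so let a direct comparison decide. Run the array beside each guide alone and all three guide plasmids pooled, with unchanged amounts of editor and total guide DNA. For every variant, calculate array editing divided by pooled editing. Accept ratios indistinguishable from one across replicates. A shortfall shared with the pool suggests dose or competition. One confined to the array justifies trying another order, a terminal repeat or a ribozyme, with internal processing elements last.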